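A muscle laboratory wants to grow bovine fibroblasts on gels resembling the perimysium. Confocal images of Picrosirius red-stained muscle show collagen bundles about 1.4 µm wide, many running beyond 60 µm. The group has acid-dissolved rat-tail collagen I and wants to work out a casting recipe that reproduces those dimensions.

Fiber dimensions are set as collagen assembles. In plain buffer it forms a fine mesh, and gelling at 4 °C enlarges fibers less than strong crowding does. Polyethylene glycol (PEG) takes up space and favors collagen association, so at high occupancy it yields long, thick bundles.

To derive the dose, treat each PEG coil as a sphere of hydrodynamic radius R nm, occupying (4π/3)R³ × 10⁻²⁴ liters. At c mg/mL and molar mass M g/mol, a liter holds 6.022 × 10²³ × c/M coils. Their product is the fractional volume occupancy (FVO), 2.52cR³/M. Therefore c = FVO × M/(2.52R³).

Set FVO to 1 and choose 8 kDa PEG, because larger chains give smaller fibers, possibly through higher viscosity. Taking R as 2.5 nm gives about 200 mg/mL. Since the radius is cubed, pilot concentrations on either side.

Mix 400 mg/mL PEG in PBS equally with 2.25 mg/mL collagen at pH 7.5. Incubate for one hour at 37 °C and wash twice with PBS. The evidence comes from one laboratory, so verify your bundles by confocal reflectance.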